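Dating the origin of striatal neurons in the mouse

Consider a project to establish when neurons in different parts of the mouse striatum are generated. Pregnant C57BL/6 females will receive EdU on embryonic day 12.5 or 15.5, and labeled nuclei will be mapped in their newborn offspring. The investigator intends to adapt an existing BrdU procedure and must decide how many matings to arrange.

An EdU dose should be chosen with the number of offspring in mind. In Sprague Dawley rats, doses exceeding 25 mg/kg reduce litter size, with toxicity the likely explanation. Copying a BrdU dose of around 50 mg/kg therefore makes untreated breeding averages misleading. In those rats, one injection of 25 mg/kg between embryonic days 12.5 and 17.5 labels day-specific populations while largely sparing the litter.

Whether mice tolerate this dose equally well remains an open question, so it serves as the starting point for a pilot. Give two or three females a single 25 mg/kg injection for each intended day. Count live newborns, compare them with untreated litters of the same strain, and stain one brain per litter.

Faint labeling in regions generated on the injection day calls for better detection before any increase in dose. Strong labeling with small litters calls for testing 10 mg/kg alongside vehicle controls, checking both whether yield improves and whether nuclei remain countable.

Arrange only the pilot matings at first, and size the main experiment from their yield.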